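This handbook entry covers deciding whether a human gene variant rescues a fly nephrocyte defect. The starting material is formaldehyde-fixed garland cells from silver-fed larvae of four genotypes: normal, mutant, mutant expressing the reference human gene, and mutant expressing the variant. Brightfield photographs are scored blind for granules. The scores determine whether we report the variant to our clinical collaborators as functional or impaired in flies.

1. Before photographing, give every cluster about 10 seconds of mercury-lamp light through the DAPI cube. This permanently browns yellowish silver inclusions that could otherwise be missed, disguising a successful rescue.
2. Locate cells only in brightfield, and keep the exposure time and optics identical, because unequal UV can imitate a genotype difference.
3. Include clusters that look empty, since they may contain pale granules.
4. Take brightfield pictures at fixed settings so that scores are comparable.

The timing is approximate, so confirm beforehand that longer exposure darkens a spare control no further.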